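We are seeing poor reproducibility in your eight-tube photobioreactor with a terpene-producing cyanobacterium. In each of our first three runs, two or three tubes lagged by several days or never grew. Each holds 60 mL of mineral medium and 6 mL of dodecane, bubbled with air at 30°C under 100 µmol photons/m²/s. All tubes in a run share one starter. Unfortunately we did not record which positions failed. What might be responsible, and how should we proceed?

The likeliest cause is that freshly diluted cultures are close to their limit for light stress and carbon supply, so small differences in bubbling decide which tubes establish. A thin culture can struggle at 100 µmol photons/m²/s on air alone. The shared starter makes inoculum quality a less likely explanation, provided it is mixed between tubes.

I would address the possibilities in this order:

1. Give the cultures a gentler start. Inoculate from an actively growing, well-mixed starter to OD730 0.1 to 0.2. Use 30 to 50 µmol photons/m²/s for the first two days, then raise the light once the density has doubled.
2. Equalise the aeration. Tubes on a shared supply can receive quite different flows, so measure each with the tubes filled, and check for kinks, wet filters and blocked outlets. Adding 5 to 10 mM bicarbonate provides a carbon reserve, with buffering near pH 8 if your strain suits it.
3. Delay the dodecane. Vigorous bubbling disperses it into droplets that can stress or trap cells. Add it at around OD 0.5, before induction if you induce, and keep bubbling gentle. Depending on the strain, waiting may matter more if urea is your only nitrogen source, since thin cultures can tolerate dodecane less well on urea than on nitrate.
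4. Exclude residues and position effects. Rinse tubes and aerators thoroughly with deionised water, since traces of detergent or bleach inhibit growth, and check light and temperature at each position.

For the next run, number the tubes, air lines and positions separately. Apply the gentler start, balanced flow and rinsing to all eight, adding dodecane immediately to four alternating tubes and later to the others. Record OD, pH and bubbling daily.

If all eight grow, repeat once to confirm and adopt that routine. If only the early overlay tubes lag, keep delaying it. A pH approaching 10 suggests carbon limitation, for which 0.5 to 1% CO2 is the next step. If failures persist, swap the affected tubes and air lines separately to see what the fault follows. One that stays with a position calls for a hardware service.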